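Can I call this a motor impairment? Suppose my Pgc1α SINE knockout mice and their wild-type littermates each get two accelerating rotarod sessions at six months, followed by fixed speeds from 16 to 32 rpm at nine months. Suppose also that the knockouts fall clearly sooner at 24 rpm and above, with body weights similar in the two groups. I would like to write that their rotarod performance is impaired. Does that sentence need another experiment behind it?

No, you can write it. Earlier sessions are a worry when the genotypes come out equal. Rotarod-experienced knockouts of this line can keep up with controls at every fixed speed and still do badly on an unfamiliar reversing rod, so a tie would call for that extra task.

Your knockouts, however, fall clearly sooner than littermates with the same practice. Whatever those earlier sessions did, the test has detected a difference, and there is no null result for a deficit to hide behind. Report impaired fixed-speed performance, with the testing schedule in your methods as usual.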